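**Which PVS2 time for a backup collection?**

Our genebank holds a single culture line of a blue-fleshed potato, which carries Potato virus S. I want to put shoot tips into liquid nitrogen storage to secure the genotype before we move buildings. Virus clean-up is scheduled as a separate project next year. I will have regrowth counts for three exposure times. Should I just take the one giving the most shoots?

Yes. Choosing by regrowth goes wrong when freezing is meant to rid potato of virus S, because ordinary exposures return plants that are still infected. Next year's project should therefore pretreat with ribavirin, or failing that heat, before freezing.

Your present job is to keep the genotype recoverable, and the virus surviving does not defeat that purpose. A very long exposure would only waste scarce material. Count organized shoots, since many surviving tips never regrow, label the deposit as infected, and bank it using the time that gives the best regrowth.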